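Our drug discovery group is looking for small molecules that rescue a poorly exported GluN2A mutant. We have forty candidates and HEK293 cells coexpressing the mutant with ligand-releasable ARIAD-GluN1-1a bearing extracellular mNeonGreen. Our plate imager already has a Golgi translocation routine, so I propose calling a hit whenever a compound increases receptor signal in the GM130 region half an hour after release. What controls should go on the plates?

Change the endpoint before laying out plates. Even fully rescued GluN1/GluN2A may never become enriched in the GM130 region, because wild type itself can reach the cell exterior without doing so. Your routine could discard your best compounds.

Release with 1 µM ligand for one hour, then apply 4% paraformaldehyde for seven minutes. Keep membranes unpermeabilized, add anti-mNeonGreen followed by a far-red secondary, and refix. Score each cell as background-corrected far-red signal over native green signal, relative to released wild type. Sample at least 50 cells per condition over independent transfections and compare log scores.

Each plate needs wild type, vehicle-treated mutant, released GluN1-1a alone, and no-ligand wells for every compound. A hit raises the mutant's score only after release. Follow up with antibody uptake, since reduced internalization could mimic rescue.

The absence of Golgi buildup rests on limited, mixed evidence, so spend one plate checking it. Measure wild type both ways, and include GluN1/GluN3A at 0 and 30 minutes to show that your imager can detect Golgi enrichment.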